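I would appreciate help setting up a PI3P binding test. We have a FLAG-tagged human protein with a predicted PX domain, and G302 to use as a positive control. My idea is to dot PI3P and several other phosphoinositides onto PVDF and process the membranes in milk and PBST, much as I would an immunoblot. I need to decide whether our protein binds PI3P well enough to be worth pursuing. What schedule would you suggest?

Leave out the immunoblot's separate blocking step. With lipids hand-spotted on PVDF, it can make spots weak or variable, or remove them entirely, so a blank would be no reason to abandon your protein. Supplying milk and protein together for slightly longer gives clearer, more reproducible signals, including for G302 with PI3P, though the additional time may play a part.

Apply 0.5–1 µL spots in a volatile solvent, in tenfold steps from 10 to 0.01 mg/mL, and let them dry for 30–60 minutes. Include solvent and nonbinding lipids, and prepare extra membranes for G302 and an unrelated FLAG-tagged protein.

Stir each protein, at 1–5 µg/mL, into freshly made 5% skimmed milk in PBST. Drop the dry membrane straight in and rock for 1.5 hours at room temperature. Give it four 10-minute PBST washes, then an hour each with the appropriate primary and HRP secondary antibodies in blocking buffer, repeating the washes after both. Record unsaturated chemiluminescence.

Because overlays can give false positives, pursue a PI3P signal once microscale thermophoresis or liposome sedimentation confirms it.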